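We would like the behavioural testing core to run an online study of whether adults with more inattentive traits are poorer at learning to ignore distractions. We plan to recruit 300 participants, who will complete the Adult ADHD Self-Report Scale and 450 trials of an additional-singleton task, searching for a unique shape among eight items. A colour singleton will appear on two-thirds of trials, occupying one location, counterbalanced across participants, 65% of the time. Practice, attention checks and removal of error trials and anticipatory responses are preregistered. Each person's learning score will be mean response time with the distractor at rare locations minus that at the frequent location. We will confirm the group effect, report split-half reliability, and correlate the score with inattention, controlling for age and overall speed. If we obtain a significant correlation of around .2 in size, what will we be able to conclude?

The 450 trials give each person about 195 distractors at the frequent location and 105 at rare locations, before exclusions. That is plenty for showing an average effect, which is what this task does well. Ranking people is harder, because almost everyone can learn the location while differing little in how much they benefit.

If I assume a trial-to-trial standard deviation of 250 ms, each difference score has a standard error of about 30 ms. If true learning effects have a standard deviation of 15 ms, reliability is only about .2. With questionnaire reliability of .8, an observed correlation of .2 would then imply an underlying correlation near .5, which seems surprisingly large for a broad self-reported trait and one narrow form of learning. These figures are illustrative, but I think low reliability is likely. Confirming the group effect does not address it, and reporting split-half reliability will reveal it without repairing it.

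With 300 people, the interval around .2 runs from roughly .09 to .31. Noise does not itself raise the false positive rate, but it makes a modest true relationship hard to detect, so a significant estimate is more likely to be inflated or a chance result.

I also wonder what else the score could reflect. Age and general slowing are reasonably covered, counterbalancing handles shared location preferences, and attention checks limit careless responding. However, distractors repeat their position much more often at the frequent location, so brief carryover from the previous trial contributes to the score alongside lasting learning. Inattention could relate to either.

Dropping immediate repeats would settle that, but would two equally good learners then get the same score? Suppose both halve the distractor's cost at the frequent location. Someone who loses 120 ms at rare locations scores 60, while someone who loses 60 ms scores 30. The score therefore partly measures how strongly attention is captured, which could itself vary with inattention, even among equally fast people.

The 150 trials without a distractor let you measure capture, as response time with a distractor at a rare location minus response time with none. I would preregister the correlation adjusted for capture, fitting all three conditions in one hierarchical model so that shared noise does not distort the adjustment. Since a few extreme people can prop up such a noisy score, I would also recompute both reliability and the correlation without bivariate outliers.

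As planned, you could conclude only that inattention is associated with the size of the location benefit. I would attribute that to poorer learning only if the correlation is negative and survives both checks.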